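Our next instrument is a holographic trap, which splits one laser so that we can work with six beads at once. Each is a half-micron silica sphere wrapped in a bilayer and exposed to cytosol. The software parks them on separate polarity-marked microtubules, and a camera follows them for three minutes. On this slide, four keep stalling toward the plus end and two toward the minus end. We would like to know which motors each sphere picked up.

Notice that the spheres stayed parked throughout. Each showed its microtubule one small patch, probably the same one for all three minutes, so motors elsewhere went untested. To find them, raise a sphere clear, turn its trap off briefly, and watch it while it tumbles. Catch it, return it to its own microtubule, and record again. Clear stalls in both directions establish both motors. Count each placement as one trial, however many stalls it contains. Before calling a sphere single-motor, you need about six active placements, and more if one direction dominates.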